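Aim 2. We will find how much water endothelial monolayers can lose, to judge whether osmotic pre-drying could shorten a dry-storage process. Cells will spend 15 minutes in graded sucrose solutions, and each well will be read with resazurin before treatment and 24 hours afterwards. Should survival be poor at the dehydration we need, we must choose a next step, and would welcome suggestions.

Review: Uneven seeding would be most readers' concern, but each well supplies its own baseline.

My concern is that the aim reaches its target state by only one route. When such an attempt fails, either the destination or the route could be responsible, and repeating it won't say which. Poor survival might reflect something about sucrose solutions, and you could abandon a degree of dehydration that the cells can withstand.

The next step should therefore be a change of solute. Adherent endothelial cells can fare worse in sucrose than in nominally equal NaCl, although not every lab finds this and you need to test it. Run both together in the same buffer, in matched steps of 500 mOsm/kg. Overlapping curves would support water loss as the cause. If they separate, recheck osmolalities and look for detachment. Better survival in salt would not make sugar safe, nor prove equal shrinkage, so base the general dehydration limit on the range that both curves support.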